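Centrifuging broken yeast cells is meant to reveal which proteins join stress granules. Yet a protein that visibly clusters under mild heat can be missing from the pellet while standard markers remain, probably because its association fails during lysis. In general, an isolation reports only the partnerships that outlast it.

**Worked case**

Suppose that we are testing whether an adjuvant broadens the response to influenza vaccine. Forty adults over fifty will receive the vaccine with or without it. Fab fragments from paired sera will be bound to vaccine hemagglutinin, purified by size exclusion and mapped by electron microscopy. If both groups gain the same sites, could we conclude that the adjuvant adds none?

This comparison also counts survivors of an isolation, which favours tight binding. The column corresponds to lysis, and the visible Fabs to the dependable markers. The missing protein corresponds to recalled antibodies that prefer an earlier strain and probably dissociate from the vaccine antigen. If the adjuvant boosts mainly those, its benefit could be overlooked.

Cross-linking before lysis can rescue the yeast protein. Here the remedy, supported by limited evidence, is an antigen resembling the one that primed the antibodies. Add two hemagglutinins from the participants' exposure history, and map pre- and post-vaccination Fab on every antigen separately. For each person, combine the sites that increased on any antigen, and only then compare the groups.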